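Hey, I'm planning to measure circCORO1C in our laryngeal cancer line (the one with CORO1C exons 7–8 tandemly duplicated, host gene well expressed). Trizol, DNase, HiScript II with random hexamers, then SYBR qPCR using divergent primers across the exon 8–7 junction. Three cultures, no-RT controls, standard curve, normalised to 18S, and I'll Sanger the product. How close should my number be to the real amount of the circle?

Divergent primers are specific for a circle only if no linear molecule carries the same junction. Here, the tandem duplication places exon 8 upstream of a second exon 7. The rearranged DNA itself is a minor concern, because DNase removes most of it, the intervening intron probably prevents a short amplicon, and the no-RT controls would reveal any remainder.

Transcription of that allele is the larger problem. Ordinary splicing should produce a linear mRNA reading 7–8–7–8, with exactly the same 8–7 junction as the circle. This RNA survives DNase, is copied from random hexamers, leaves the no-RT controls clean and gives an identical Sanger sequence. The standard curve calibrates junction copies whatever their source, and 18S corrects only for input, so neither cancels the error. Linear junctions need only equal the circles in number to double the result. Since the host is well expressed and circles are usually a small fraction of host output, they could easily dominate, even if nonsense-mediated decay removed some.

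The number will most likely overestimate the circle, possibly many-fold, and could be positive with no circle present. It should be reported as total 8–7 junction RNA. To measure the circle, compare RNase R-treated and mock-treated aliquots of equal starting input, confirming loss of linear CORO1C and tracking recovery with a circular spike-in. Avoid normalising these to 18S, which is also digested. A junction-probed northern blot would independently distinguish the small circle from the long mRNA.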